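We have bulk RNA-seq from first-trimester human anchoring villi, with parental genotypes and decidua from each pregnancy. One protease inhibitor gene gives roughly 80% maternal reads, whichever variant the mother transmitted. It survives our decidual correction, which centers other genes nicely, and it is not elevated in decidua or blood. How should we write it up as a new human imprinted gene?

Calling it imprinted would credit trophoblast with RNA that the mother may have made. Anchoring villi carry maternal cells from their attachment sites. That thin layer is diluted in bulk decidua, so its specialized genes can pass your filters and remain undercorrected while other genes center.

Locate the transcript in situ. If adjoining maternal cells express it, the bulk ratio is uninterpretable, even with trophoblast staining. Then measure its alleles in trophoblast cells of confirmed fetal genotype. Until then, report maternal bias in the tissue and leave imprinting open.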